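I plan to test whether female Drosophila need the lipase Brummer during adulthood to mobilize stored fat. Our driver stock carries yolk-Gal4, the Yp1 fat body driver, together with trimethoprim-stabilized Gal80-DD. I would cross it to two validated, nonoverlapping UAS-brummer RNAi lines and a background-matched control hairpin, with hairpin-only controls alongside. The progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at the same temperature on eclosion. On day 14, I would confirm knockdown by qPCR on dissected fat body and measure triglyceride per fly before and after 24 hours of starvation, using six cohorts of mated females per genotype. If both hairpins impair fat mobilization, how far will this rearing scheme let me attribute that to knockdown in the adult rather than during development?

The weak spot in a feeding scheme is usually the pupa. Trimethoprim keeps Gal80-DD stable, but larvae stop eating when they wander, and about four days of metamorphosis follow without a fresh dose. You can't assume that repression lasts until eclosion. With a driver active in larval or pupal fat body, that would leave room for developmental knockdown, and neither a second hairpin nor qPCR on day 14 would reveal it.

For that gap to matter, though, Gal4 has to be present. Yours is controlled by Yp1 sequences, which turn on in the female fat body around eclosion and become strongly active as the adult matures. If Gal80 fades in the pupa, there should be essentially no Gal4 for it to release. Your timing comes mainly from the driver, with the drug as a second barrier. The opposite problem, trimethoprim lingering after eclosion, would only delay knockdown, and two weeks on plain food followed by qPCR covers that.

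What else could act during development? A hairpin might leak without Gal4, but then you would expect a defect in its hairpin-only control too. Trimethoprim could affect larval gut microbes or nutrition, but the control hairpin flies get the same food, so that alone wouldn't explain a difference specific to brummer. Two nonoverlapping hairpins also make an off-target effect unlikely.

The scheme doesn't tell you when within adulthood the lipase matters. Knockdown spans early maturation and the following days, so your claim is about adult life as a whole, rather than just the 24 hours of starvation. The flies may well be fatter by day 14, and your measurement before starvation lets you distinguish larger starting stores from less fat consumed.

If both hairpins impair mobilization and the controls behave normally, you can conclude with good confidence that females need Brummer in the adult fat body to mobilize fat normally. Go ahead with the rearing scheme as planned.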